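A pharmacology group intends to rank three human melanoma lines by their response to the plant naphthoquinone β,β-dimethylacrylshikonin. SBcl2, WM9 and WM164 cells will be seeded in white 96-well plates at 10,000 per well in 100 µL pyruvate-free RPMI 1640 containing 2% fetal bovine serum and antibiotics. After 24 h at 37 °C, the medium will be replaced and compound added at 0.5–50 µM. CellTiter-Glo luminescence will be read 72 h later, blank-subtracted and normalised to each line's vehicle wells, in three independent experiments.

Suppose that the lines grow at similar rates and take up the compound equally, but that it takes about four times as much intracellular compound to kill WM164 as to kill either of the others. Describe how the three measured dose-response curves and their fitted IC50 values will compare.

Normalising each line to its own vehicle wells removes differences in ATP per cell and plating efficiency, and similar growth rates mean that the controls expand comparably over 72 h. What it cannot remove is anything that happens only in treated wells.

One such possibility is that the quinone generates hydrogen peroxide in the medium, with no pyruvate to scavenge it. Using the same medium throughout would not cancel this, because the lines may tolerate peroxide differently. To erase the difference, though, external peroxide would have to kill WM164 before the intracellular compound did. Sustained redox cycling needs an electron donor, and RPMI has no ascorbate and only about 3 µM glutathione, with little added by 2% serum. The cells also clear peroxide. Most cycling should therefore be driven by cellular reductases, which is part of the intracellular toxicity you are comparing.

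Binding to serum and plastic, or hydrolysis of the ester, could also leave less compound available than you added. With the same medium, plates, cell numbers and uptake, these losses should be similar in proportion across the lines. They would raise all three IC50 values together, and would have to be strongly dose-dependent to distort a fourfold ratio much.

You should see the SBcl2 and WM9 curves nearly overlap, with a similarly shaped WM164 curve shifted about 0.6 log units to the right and a fitted IC50 roughly four times higher. For illustration, if the sensitive lines came out at 2 µM, WM164 would be near 8 µM. All three should fall towards blank at high doses, provided the range covers their transitions. If the sensitive pair are already substantially inhibited at 0.5 µM, add lower doses to define their upper plateaus.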